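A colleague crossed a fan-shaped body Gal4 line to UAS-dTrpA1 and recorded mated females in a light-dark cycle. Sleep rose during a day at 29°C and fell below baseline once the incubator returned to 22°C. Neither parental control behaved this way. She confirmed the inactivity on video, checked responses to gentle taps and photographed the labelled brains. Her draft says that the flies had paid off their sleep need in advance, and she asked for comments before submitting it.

Her checks support sleep induction, but the draft assumes that the same cells cause the rise and the fall. Many brain drivers also label the ventral nerve cord. Brain neurons could induce sleep while cord neurons cause the later loss, and video, tapping and parental controls would look just the same. She should subtract the cord expression first.

1. Cross the driver to UAS-dTrpA1 alone and to UAS-dTrpA1 with tsh-Gal80, which blocks Gal4 in the cord. Include driver-only and effector-only controls with and without Gal80.
2. Image a GFP reporter in brain and cord, with and without Gal80, at identical settings. The cord should go dark while the fan-shaped body stays labelled. If the target cells express tsh, this approach is unsuitable.
3. Run every genotype together through baseline at 22°C, 24 hours at 29°C and at least one full recovery day. Keep mated females and the same light cycle, because sex and lighting can alter the phenotypes.
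4. Calculate (experimental sleep − its baseline) − (control sleep − its baseline), once for activation and once for recovery. Test the interaction with Gal80 for each, since lost significance does not demonstrate a changed effect.

If the rise survives and the fall disappears, the fall requires tsh-expressing cells, probably in the cord, and her homeostatic claim should go. She must check that induced sleep is comparable, since weaker induction could shrink a true rebound. If both survive, homeostasis is possible but unproven. If both disappear, she cannot assign either to the brain target alone.

Survival would not pinpoint the fan-shaped body. For that, she should activate drivers that share the off-target expression but lack the target. Cha-Gal80 is a poor substitute, as it can remove both phases.

This dissociation is known from one driver in constant darkness, and real rebounds occur, so her own crosses must decide.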